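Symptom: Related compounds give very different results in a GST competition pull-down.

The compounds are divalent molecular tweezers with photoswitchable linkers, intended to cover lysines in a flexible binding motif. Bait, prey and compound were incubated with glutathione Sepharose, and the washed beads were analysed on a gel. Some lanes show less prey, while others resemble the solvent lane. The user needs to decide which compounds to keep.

Likely cause: The apparently inactive compounds may be binding the Sepharose. This can remove them from solution or attach prey to the resin, concealing inhibition.

Check: Mix each compound with prey and beads lacking bait, then wash. If the beads stay yellow or hold more prey than with solvent, disregard that lane's verdict.

Remedy: Retest the whole series by fluorescence anisotropy.

1. Prepare about 50 nM dye-labelled motif peptide in PBS.
2. Add solvent or one compound, using a common soluble concentration near 20 µM, and wait a fixed time. Do this before adding partner, since an established tight complex may resist displacement.
3. Titrate with partner stock containing matching peptide and compound concentrations.
4. Fit the quadratic binding equation and calculate KD(compound)/KD(solvent).
5. Keep the largest reproducible shift, and drop compounds that match solvent.

Cautions: If a curve never levels off, extend it, because a high R² does not guarantee a reliable KD. Monitor total intensity, drift and aggregation, and test free dye. Quenching by itself is no proof of competition.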